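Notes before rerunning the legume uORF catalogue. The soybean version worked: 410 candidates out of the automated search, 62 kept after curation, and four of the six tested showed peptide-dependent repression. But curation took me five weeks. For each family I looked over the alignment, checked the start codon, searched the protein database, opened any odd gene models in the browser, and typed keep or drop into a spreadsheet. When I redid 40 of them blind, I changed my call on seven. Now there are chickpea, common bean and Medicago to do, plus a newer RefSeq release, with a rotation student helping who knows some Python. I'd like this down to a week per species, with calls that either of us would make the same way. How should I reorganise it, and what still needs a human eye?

I should have a script gather the evidence and make the clear calls, leaving us only the ambiguous families. Seven reversals in 40 suggests my criteria were drifting, so written rules come first.

1. I'll turn the soybean decisions into a one-page rubric, using those seven to find what needs defining. Every call gets a reason code.

2. The student can script the checks I did by hand: start codon conservation, stop position, alignment coverage, taxonomic spread, Ka/Ks, protein database matches, and fusion to the main ORF, scored as fused / (fused + separate) across at least ten homologous RefSeq transcripts. Each family gets one page with those results, the alignment and a gene model drawing.

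3. The rules will sort families into keep, drop and review. As starting points, a keep needs the AUG in 80% of homologues, Ka/Ks below 0.5 and no flags. Real regulators can be fused in a minority of transcripts, even across distant lineages, so we'll tolerate occasional fusions and set aside fractions of 0.3 or more. Families just below that stay unresolved and eligible for testing. Other protein matches go to review, since real uORFs are sometimes annotated as proteins.

4. We'll tune on half of the 410 and test on the rest, using the old RefSeq release. The four confirmed repressors must survive, though other disagreements may be my errors. Then we'll rerun soybean on the new release to see its effect alone. The fusion cutoff is only a rule of thumb, so we'll check that it keeps known regulators such as the SAMDC uORF, then freeze the rules and database.

5. We'll cluster families across all four species, so each is judged once and only new gene models need checking.

6. We'll both score the same 40 blind, tightening the rubric until we agree on at least 38. Decisions go in a version-controlled file keyed to stable family IDs, so reruns reopen only those whose evidence has changed.

A human eye is still needed for conflicting gene models, possible N-terminal extensions, repetitive alignments, confusing paralogues and anything we intend to clone. We should also check about 20 automatic calls per species, including drops.

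I'll allow two weeks for setup, then start with common bean, as it's closest to soybean. Reviewing 100 families at ten minutes each would fit comfortably within a week.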